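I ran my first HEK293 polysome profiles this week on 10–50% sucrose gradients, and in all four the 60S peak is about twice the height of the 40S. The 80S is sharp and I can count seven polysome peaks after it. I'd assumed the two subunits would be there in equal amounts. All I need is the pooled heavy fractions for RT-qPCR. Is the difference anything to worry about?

No, that is what a healthy HEK293 profile normally looks like. The trace measures RNA absorbance, and the 60S subunit contains nearly three times as much rRNA as the 40S, so equal numbers of subunits give a 60S peak roughly two to three times as large. A sharp 80S and seven resolved polysome peaks also suggest that your RNA is intact and you had little ribosome runoff. Go ahead and pool.

Choose the cutoff from the peaks on each trace, since tube numbers can shift between gradients. Four or more ribosomes is a common definition of heavy, counting the 80S as one. Before extraction, add the same amount of a foreign RNA, such as 0.1 to 1 ng of luciferase mRNA, to each pool so that you can correct for recovery. This is safer than relying on a housekeeping transcript, which can itself move along the gradient.

Extract with three volumes of TRIzol LS, first diluting the heavy fractions about 1:1 with RNase-free water because dense sucrose can invert the phases. Precipitate with 15 to 20 µg of glycogen, wash twice with 75% ethanol and treat with DNase. If your buffers contained heparin, add a lithium chloride precipitation, since heparin inhibits both reverse transcription and PCR. Resuspend all samples in the same volume and put equal volumes into the RT reaction.

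Measure your targets in the input lysate too, if you saved some, so that you can distinguish a change in translation from a change in mRNA abundance. Keep the lighter fractions at −80 °C as well, because transcripts with short coding sequences can be well translated while carrying only two or three ribosomes.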